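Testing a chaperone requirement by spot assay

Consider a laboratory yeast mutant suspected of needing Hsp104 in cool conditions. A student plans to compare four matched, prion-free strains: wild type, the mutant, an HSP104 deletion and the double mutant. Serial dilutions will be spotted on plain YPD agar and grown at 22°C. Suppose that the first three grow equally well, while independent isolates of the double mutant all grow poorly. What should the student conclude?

The ordinary genetic reading applies. Cool spot assays mislead when Hsp104 is inhibited with 3 mM guanidine hydrochloride, because that dose suppresses even wild-type laboratory yeast on rich agar at about 22°C, although it has little effect on growth at 30°C. Here Hsp104 is removed by deletion and the agar contains no guanidine, so drug toxicity cannot contribute. Each single mutant is healthy, and only the combination suffers. The student should conclude that the mutant needs Hsp104 for normal growth at 22°C.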